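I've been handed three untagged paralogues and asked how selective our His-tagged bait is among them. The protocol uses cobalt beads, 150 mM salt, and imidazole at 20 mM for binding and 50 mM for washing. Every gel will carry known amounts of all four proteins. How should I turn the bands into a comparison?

Unequal staining is the obvious objection, but each protein has its own standards.

What I must choose is a reference, and the handiest one is exposed to the variable I'm testing. If it shifts, I'll credit its movement to something else. Glycating tendon does this: it shortens collagen's starting repeat distance, so fibrils seem stretchier even when they end at the same spacing.

My tempting reference is the bait band. Under these washes, prey binding can increase bait recovery, although I don't know that it will with these proteins. The best binder would then be divided by the most bait, and our bait would seem less selective than it is.

So I'll fix bait input, subtract each paralogue's bait-free background and compare pmol of prey at equal doses. I'll report recovered bait separately, alongside a tube without prey. Unless those amounts agree across independent replicates, they stay out of the calculation.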